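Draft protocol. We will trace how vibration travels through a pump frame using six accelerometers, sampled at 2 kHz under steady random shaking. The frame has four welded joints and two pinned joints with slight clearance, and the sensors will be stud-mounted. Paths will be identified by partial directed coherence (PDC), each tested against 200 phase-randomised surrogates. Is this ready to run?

Comments. The analysis commits every path to one kind of response without testing it. When a model has no place for a real contribution, it credits that contribution to something else. In brain perfusion imaging, assuming that cerebrospinal fluid gives no signal inflates the blood flow assigned to neighbouring grey matter.

PDC assumes linear transmission, but a joint with clearance transmits force differently in and out of contact. The fit may use other sensors to mimic this, sending you to damp paths that do not exist.

In simulated networks, a few nonlinear couplings can produce widespread false links that survive phase-randomised testing, probably through such proxies. Reports from other labs are mixed, and for a pump frame this is only a suspicion. Add these steps to settle it.

1. Also compute partial mutual information on mixed embedding (PMIME), a nonlinear measure, covering all plausible delays.
2. If PDC is much denser and disagrees strongly, withhold its whole map, including the welded paths.
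3. Simulate known networks matching your record length and spectra, with linear, nonlinear and band-limited couplings, about 100 times each. Absent paths should appear at roughly your significance level or less.
4. Check whether resonances confine transmission to narrow bands, where PMIME can fail. Report coupling that is both nonlinear and band-limited as unresolved.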